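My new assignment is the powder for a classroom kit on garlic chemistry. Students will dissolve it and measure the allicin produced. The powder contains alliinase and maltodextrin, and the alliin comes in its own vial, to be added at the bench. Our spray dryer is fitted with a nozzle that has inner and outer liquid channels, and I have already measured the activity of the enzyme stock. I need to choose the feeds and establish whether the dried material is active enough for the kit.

Most people would start with the enzyme in the inner channel and plain carrier around it. Is there any reason for me to do otherwise?

There would be if alliin were sprayed in the same droplets. It is small enough to diffuse into the slowly drying core, which is probably why enzyme placed there uses some of it up before the powder has formed. In that case I would feed alliin inside and alliinase outside.

Here, though, the alliin stays in its own vial and never enters the dryer. The enzyme has nothing to convert, however long the core remains wet, so I'll use the ordinary arrangement.

I'll run alliinase in 3% maltodextrin inside and plain 3% maltodextrin outside, each at 2.5 mL/min, with a 120 °C inlet and the outlet at or below 50 °C. Then I'll dissolve a weighed sample, add a known amount of alliin, and compare activity per milligram of enzyme with the stock. I expect little loss under such mild conditions. That measurement will set the fill weight, and I'll pack the powder dry.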